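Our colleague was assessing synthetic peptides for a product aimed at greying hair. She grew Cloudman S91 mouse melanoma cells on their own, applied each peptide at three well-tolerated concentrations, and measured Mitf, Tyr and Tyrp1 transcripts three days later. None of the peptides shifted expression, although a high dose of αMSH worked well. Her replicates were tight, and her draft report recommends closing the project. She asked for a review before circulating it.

The measurements look sound, but the recommendation is premature. Pigment cells in tissue receive αMSH and other cues from neighbouring keratinocytes, which these cultures lacked. A peptide that strengthens the response to those cues could give exactly these flat results. The control offers no reassurance on this point, since those wells were given the hormone directly.

The essential revision is to retest the peptides on a background of αMSH that has no effect by itself.

1. Establish that background by testing 0.02 to 20 nM αMSH. Keep the highest concentration at which transcripts, tyrosinase activity and melanin remain at baseline. A fully stimulating dose could conceal a peptide's contribution.
2. Run each peptide concentration with and without this priming dose. Include vehicle, priming alone and 20 nM αMSH, keeping solvent constant.
3. Apply peptide and hormone at the same time in phenol red-free medium, and isolate RNA after 72 hours.
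4. Check that the positive control induces Mitf and Tyr, as Tyrp1 is less dependable. If priming alone raises expression, repeat with less.
5. Express results as 2^(−ΔΔCt), using priming alone as the calibrator for primed wells and vehicle for the rest. Assess dependence on priming from the peptide-by-αMSH interaction in a two-way ANOVA on ΔCt.
6. Follow up dose-dependent responses, still with priming, by reading L-DOPA oxidation at 475 nm and melanin in both cells and medium at 405 nm. Subtract peptide blanks and divide by protein content.

This approach rests on limited evidence in B16F10 cells, where about 0.2 nM is the starting guess, so her own S91 titration must set the dose. Peptides that act only with priming should be called potentiators, without implying that they restore human hair colour. Until then, the report should say that the peptides gave no induction alone and that potentiation remains untested.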